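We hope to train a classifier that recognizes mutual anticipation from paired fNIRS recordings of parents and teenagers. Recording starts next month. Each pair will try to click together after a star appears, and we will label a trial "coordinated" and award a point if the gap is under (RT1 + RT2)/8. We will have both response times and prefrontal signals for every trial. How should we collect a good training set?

Fix the game first. Two people independently clicking at full speed often meet your criterion, so your classifier could learn racing labeled as coordination.

For response times in seconds, compute A = (exp(RT) − 1)/2.5 under 1.6 s, keeping A = RT elsewhere. Award points only when the untransformed gap is below (A1 + A2)/8. Tell families that hurrying makes winning harder, without sharing the equation or breakpoint.

Results elsewhere are mixed, so verify in a pilot that instructed racing earns fewer points than attempted coordination before trusting the labels.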